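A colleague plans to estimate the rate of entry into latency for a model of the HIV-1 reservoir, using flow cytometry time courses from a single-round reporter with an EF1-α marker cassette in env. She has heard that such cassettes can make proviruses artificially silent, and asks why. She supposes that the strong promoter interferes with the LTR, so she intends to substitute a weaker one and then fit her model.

The concern is sound, but the proposed fix assumes a cause that has not been established. A cassette between the tat/rev coding exons can reduce spliced tat and rev RNA. Scarce Tat keeps cells latent, while scarce Rev restricts output after stimulation. Why the RNA drops is less clear. The longer intron may be responsible, or the promoter's activity, or the inserted sequence. A weaker promoter could therefore leave the shortage in place, and her fitted rate would describe the vector's construction.

Because the effect varies from one laboratory to another, she should begin with her existing plasmid. She should transfect it and the unmodified parent side by side, then assay tat and rev messages, jointly and singly, by RT-qPCR with gag as the reference. She also needs a dilution series, since the silent fraction can fall as inoculum rises.

Near-parental RNA means she can retain the design. A large deficit means moving the cassette downstream of the second coding exons and repeating the assay. She should then fit the model to time courses from the accepted reporter at matched total infection.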